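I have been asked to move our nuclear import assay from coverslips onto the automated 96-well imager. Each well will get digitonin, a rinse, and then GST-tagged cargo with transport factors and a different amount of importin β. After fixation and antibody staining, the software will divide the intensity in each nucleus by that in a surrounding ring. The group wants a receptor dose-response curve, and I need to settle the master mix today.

That ring will count any cargo stuck to cytoskeleton and other remnants, and doubling its signal halves my ratio. I'll therefore make the mix 0.01% in Triton X-100. Using 0.1% BSA feels safer, but ten times that apparently still blocks a little less well, and nuclei can import and stay antibody-tight in trace Triton. This isn't widely validated, so my pilot plate will compare Triton, 1% BSA and plain buffer. Spare wells will get anti-PARP after the full incubation, without detergent during staining. I need negative nuclei there and positive ones with 0.25% Triton.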